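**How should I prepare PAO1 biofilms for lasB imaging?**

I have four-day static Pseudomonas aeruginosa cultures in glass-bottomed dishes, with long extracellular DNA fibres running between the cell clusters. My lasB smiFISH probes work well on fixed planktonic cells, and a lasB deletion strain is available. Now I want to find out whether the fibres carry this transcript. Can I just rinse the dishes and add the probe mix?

Add a partial DNase I digestion before the probes go on. Matrix RNA is complexed with the fibre DNA, probably as RNA:DNA hybrids, so even good probes give little or no signal on native fibres. Limited cutting opens up the target while leaving enough fibre to see.

1. Rinse the dishes gently, without fixing or permeabilising. Four days is suitable, whereas fibres younger than three days may show no lasB.
2. Prepare RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL in 100 mM Tris (pH 7.5) and 25 mM MgCl2, supplemented with CaCl2. Treat separate dishes for 30 minutes at 37°C.
3. Rinse once in nuclease-free water.
4. Cover with fresh 40% formamide in 1× SSC for 15 minutes at 22°C.
5. Apply 100 µL of hybridisation mix, with the primary probes already annealed to their fluorescent FLAPs. Seal and leave in the dark overnight at 37°C.
6. Wash gently and stain for 15 minutes with 2 µM TOTO-1. Adjust the contrast for the fibres, even if dead cells look too bright.
7. Record probe brightness and fibre continuity. After thresholding, divide probe intensity in DNA-positive pixels by total probe intensity to get the Manders coefficient.

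The dose matters most. Take the smallest one that labels continuous fibres clearly, which will probably be 0.05–0.1 mg/mL. Expect a severalfold gain in brightness, with some fading and fragmentation at the top of that range. Repeat the series whenever you change enzyme batch, and retain the zero-dose images as a record of native structure.

Run your deletion strain, a scrambled probe and FLAP alone at the chosen dose, because without digestion they would be dark regardless. An ssrA probe should mark cells but not fibres, and a sense probe checks for binding to exposed DNA. You are measuring accessible RNA, so only compare dishes digested in the same way.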